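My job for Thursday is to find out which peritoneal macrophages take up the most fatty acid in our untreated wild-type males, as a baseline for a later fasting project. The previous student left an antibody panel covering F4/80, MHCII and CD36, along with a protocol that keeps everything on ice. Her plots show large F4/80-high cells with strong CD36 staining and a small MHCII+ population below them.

Those plots tempt me to pick the residents, but size and cold CD36 both mislead in this comparison. I should expect more uptake from the small MHCII+CD206+ cells, so I need to add CD206. MHCII-high cells raise their surface CD36 within 20 minutes at body temperature, which her protocol would never reveal.

The essential tube gets one million cells in 200 µl RPMI, with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After 20 minutes at 37 °C, I'll wash twice in cold BSA buffer, stain viability and surface markers, and acquire at once. Each mouse supplies its own paired comparison.

What should agree with uptake? Intracellular CPT1A, Cd36 and Pparg transcripts, and mitochondrial potential should all be higher in the small cells. I'll permeabilize a spare aliquot and look for expression data.

Two more aliquots will give me warm over cold CD36, after background subtraction and separately by gate. A ratio exceeding one would suggest that her plots understate available receptor, though it wouldn't prove trafficking.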